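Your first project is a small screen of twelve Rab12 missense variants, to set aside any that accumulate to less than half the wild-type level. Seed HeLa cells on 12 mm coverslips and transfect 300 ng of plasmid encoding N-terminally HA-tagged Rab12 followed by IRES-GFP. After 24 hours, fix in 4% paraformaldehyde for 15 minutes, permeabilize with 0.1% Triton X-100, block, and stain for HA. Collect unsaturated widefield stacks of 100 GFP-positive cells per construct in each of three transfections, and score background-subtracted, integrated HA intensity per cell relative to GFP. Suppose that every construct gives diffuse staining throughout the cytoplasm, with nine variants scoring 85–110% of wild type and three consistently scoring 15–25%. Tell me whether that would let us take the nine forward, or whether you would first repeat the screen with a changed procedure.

Diffuse staining of wild-type Rab12 deserves a pause, because a prenylated Rab would normally show some perinuclear and vesicular enrichment. Overexpression can saturate prenylation and membrane delivery, widefield haze can obscure puncta, and Triton can disturb membrane-associated pools. These images therefore say little about targeting, but the screen asks only how much protein accumulates.

For that purpose, the important assumption is that staining retains a similar fraction of each protein. If Triton selectively removed membrane-bound wild type, a scarce but cytosolic variant could look normal. However, for a variant truly below 50% to score at least 85%, it would have to be retained over 1.7 times as efficiently as wild type, requiring wild type to lose more than about 40% of its signal even if the variant lost none. Fixation before detergent makes so large a selective loss unlikely. The clustering of nine variants around wild type also argues against it, since any stable variant that escaped such extraction should score well above 100%.

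Other explanations are weaker. GFP translated from the same transcript corrects for delivery and transcription, while unsaturated, integrated stacks are fairly insensitive to redistribution. Missense changes are unlikely to mask a terminal HA epitope. Nonspecific staining could look diffuse and make constructs appear equal, but three variants reproducibly scoring 15–25% limit any shared background to roughly a quarter of the wild-type signal. Even subtracting that much would reduce a score of 85% only to 80%.

The nine should go forward without repeating the screen, and the three should be set aside. Confidence is high that the nine meet the accumulation threshold in this expression system, although the result does not establish normal localization or function.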